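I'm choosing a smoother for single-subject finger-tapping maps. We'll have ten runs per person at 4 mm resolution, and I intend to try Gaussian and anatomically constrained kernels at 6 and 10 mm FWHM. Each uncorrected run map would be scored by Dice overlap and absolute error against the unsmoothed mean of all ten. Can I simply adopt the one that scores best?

The best of those four may just be the least harmful. With this design, constrained smoothing outscores the Gaussian, but leaving the data alone outscores both on your two measures.

Put an unsmoothed condition in the comparison, and add 3 mm, where the Gaussian beats the constrained kernel on error and correlation. Compare each run with the mean of the other nine. A reference containing the scored run shares its noise and might give unsmoothed maps an unfair edge.

Then check how much each kernel really averages. The constrained one stops at tissue boundaries and pools fewer voxels for the same FWHM, which could account for some of its margin. Pass white noise through both on the subject's grid and measure the variance remaining in gray matter. If the constrained kernel leaves more, shrink the Gaussian until the two agree, and score again.

If the margin is gone, pick the better of the smaller Gaussian and no smoothing. If it holds, credit anatomy, but adopt the constrained kernel only where it beats the unsmoothed condition too.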